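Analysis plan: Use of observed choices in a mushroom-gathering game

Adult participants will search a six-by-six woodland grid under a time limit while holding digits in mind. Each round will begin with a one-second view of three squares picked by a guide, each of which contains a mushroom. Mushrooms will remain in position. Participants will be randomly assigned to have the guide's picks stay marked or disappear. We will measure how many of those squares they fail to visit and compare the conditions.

We will analyse average omissions. Classifying individuals first is necessary when demonstrations mix successes with failures, since some adults repeat a hidden demonstration wholesale and their repeated failures look like forgetting in a group mean.

Here the guide always finds a mushroom. A participant who follows only successful picks and one who follows every pick therefore aim for the same three squares, and there is no failure to repeat. We will compute each participant's mean omissions per round and report the difference between conditions with a 95% confidence interval.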